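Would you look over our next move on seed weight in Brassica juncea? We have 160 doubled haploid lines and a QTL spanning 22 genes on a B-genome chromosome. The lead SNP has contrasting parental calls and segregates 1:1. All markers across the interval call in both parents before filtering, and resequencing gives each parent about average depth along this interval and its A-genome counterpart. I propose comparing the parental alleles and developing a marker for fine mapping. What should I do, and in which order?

Your proposal is sound. Allele comparison goes astray in an allopolyploid when one parent has lost the segment and a probe apparently reports the surviving homoeologue as the other allele. That leaves a stretch of failed markers and almost no read depth over the missing copy. Your unfiltered markers call normally and both copies have ordinary depth in both parents, so you can proceed without further tests for loss.

1. Fix the interval boundaries. Inspect lines with crossovers near the peak and compare their replicated seed weights, allowing for other QTL in the cross.

2. Call variants from the existing parental reads. Use confidently placed alignments, and retain well-supported substitutions and indels that distinguish the parents within the interval.

3. Annotate the differences across all 22 genes. Give priority to premature stops, frameshifts, splice changes and substitutions at conserved residues, while keeping promoter variants under consideration.

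4. Confirm the leading variants. Design B-specific primers with their 3′ ends on bases that differ from the A copy, amplify both parents and Sanger sequence the products.

5. Measure candidate expression in developing seeds at matched stages. Use copy-specific assays and at least three biological replicates per parent. A gene with an unchanged protein may still differ in regulation.

6. Convert confirmed SNPs within and on either side of the interval into codominant assays. Check them on the parents, known heterozygotes and some of the mapped lines.

7. Screen a larger segregating population for new crossovers between the flanking markers. Measure seed weight in the recombinants' progeny to narrow the region.

8. Test the best remaining genes using mutants or complementation. Linked variants travel together, so even a persuasive sequence difference needs functional evidence.

You can begin the first three steps now with the data you already hold.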